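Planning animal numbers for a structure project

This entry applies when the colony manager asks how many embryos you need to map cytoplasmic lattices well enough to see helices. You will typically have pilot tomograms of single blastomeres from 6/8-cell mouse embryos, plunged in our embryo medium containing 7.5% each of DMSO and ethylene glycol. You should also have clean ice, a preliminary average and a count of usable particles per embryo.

Extrapolating directly from this pilot risks ordering too many mice. These cells received about triple the cryoprotectant they need, which weakens contrast and alignment without failing any ice check.

1. Repeat the pilot with 3 minutes in 1.75% of each agent in KSOM, then 3 minutes in 2.33%. Stopping at 1.75% leaves vitrification incomplete.
2. Space cells apart on the grid, because clusters vitrify least readily.
3. Bracket 2.33% on our plunger and adopt the lowest reliably vitreous dose. One successful condition cannot show where the threshold lies.
4. Compare contrast at equal thickness and defocus, since both affect it. The gain from dose alone has not been established, so budget from your own data.
5. Refine subsets of N particles and plot 1/d² against ln N, where d is resolution. The slope, 2/B, tells you how quickly extra particles help.
6. From the new pilot's N₀ and d₀, calculate N = N₀ exp[(B/2)(1/d² − 1/d₀²)] at your target d. Divide by usable particles per embryo to obtain the request.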